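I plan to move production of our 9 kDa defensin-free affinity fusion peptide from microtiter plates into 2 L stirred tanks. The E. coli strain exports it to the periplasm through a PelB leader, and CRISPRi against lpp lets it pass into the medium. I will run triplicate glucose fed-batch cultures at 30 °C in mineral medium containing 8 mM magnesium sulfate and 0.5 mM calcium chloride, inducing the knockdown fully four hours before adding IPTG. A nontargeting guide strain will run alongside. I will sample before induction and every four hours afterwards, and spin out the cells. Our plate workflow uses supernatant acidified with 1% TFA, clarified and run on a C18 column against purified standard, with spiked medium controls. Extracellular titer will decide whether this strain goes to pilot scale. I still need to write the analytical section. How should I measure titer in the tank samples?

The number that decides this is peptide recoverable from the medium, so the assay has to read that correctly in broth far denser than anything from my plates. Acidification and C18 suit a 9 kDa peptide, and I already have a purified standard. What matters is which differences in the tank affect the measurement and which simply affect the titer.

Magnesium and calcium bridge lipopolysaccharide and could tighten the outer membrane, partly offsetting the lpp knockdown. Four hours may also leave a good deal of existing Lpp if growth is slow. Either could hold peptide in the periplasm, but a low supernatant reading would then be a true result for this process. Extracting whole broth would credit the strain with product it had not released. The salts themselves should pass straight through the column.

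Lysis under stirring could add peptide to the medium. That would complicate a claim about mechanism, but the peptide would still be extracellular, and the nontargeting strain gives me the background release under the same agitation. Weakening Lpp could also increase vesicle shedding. Would my assay see peptide inside those vesicles? They pinch off with periplasm in them, which is where my product is, and they stay in the supernatant after an ordinary spin. TFA might aggregate them without opening them, sending their contents into the pellet I discard. I cannot tell what share is enclosed, but with full knockdown it could be large, and the tank's magnesium and calcium might make vesicles sturdier than in plates. Spiked standard is free in solution, so it would be recovered well even if the assay missed most of the real product.

I will therefore reserve untreated, unfiltered supernatant at every time point, heat it in SDS sample buffer to dissolve the membranes, and quantify the intact band on Tricine gels against purified standards within their linear range. The preinduction sample will help reveal comigrating host proteins. I will also run acid and C18 on the same early, middle and late tank samples, adopting that method only if it agrees throughout. Until then, the pilot decision will rest on the gel titer.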